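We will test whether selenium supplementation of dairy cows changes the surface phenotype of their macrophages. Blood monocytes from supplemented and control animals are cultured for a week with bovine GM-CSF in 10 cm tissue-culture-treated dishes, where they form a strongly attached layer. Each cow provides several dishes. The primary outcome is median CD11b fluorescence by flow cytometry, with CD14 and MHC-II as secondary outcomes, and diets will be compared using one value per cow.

Enzyme exposure will be brief and at room temperature, with scraping used to recover the cells that remain. Incubating in Accutase at 37°C until the layer lifts is unsuitable as a default because it partly removes CD11b signal from firmly adherent mouse macrophages, probably by proteolysis. The two diet groups could suffer different losses under the same handling, creating or hiding an effect.

The harvest will proceed in this order.

1. Dishes will be rinsed with PBS containing no calcium or magnesium.
2. Each will receive 4 mL of room-temperature Accutase for ten timed minutes. Operators must not warm the dish or wait longer, even if most cells are still attached.
3. Detached cells will be pipetted into cold medium containing 10% serum.
4. The remaining layer will be gently scraped into cold PBS and pooled with the first fraction and a final rinse.
5. The pool will be centrifuged for ten minutes at 300 × g, washed, and stained with the panel and a viability dye.

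These conditions have only limited support, from mouse cultures, so they will be validated with our bovine cells and antibodies before the main comparison. Replicate sister dishes from both diets will be held in EDTA on ice for 15 minutes and then scraped. For each marker, retention will be calculated as intensity after Accutase divided by intensity after EDTA, using matched live-cell gates. Where retention is below one by more than replicate variation, digestion will be shortened and rechecked, or the study will use EDTA.

Viability and subset proportions will also be compared, since either harvest may change which cells are measured. Enzyme-free collection can kill a substantial minority, and density-gradient debris removal will be applied if needed. We will not switch to untreated dishes for easier release, because the surface can change macrophage phenotype, including MHC-II. Dish type, digestion time and temperature will be reported.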